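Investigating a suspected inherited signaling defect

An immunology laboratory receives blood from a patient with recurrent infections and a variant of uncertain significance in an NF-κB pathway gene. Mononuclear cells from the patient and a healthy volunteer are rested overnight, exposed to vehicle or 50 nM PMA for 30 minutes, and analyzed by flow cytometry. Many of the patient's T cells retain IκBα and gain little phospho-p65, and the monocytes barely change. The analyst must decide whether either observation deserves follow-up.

The T cell finding deserves follow-up. Healthy T cells, like B cells, respond to this treatment essentially as a whole population. It is tempting to excuse the result because ionomycin was omitted, but that applies a requirement for cytokine production to an earlier event. Protein kinase C stimulation is sufficient to activate IκB kinase.

First overlay the volunteer's PMA and vehicle histograms within each lineage. Both lymphocyte populations should lose IκBα and gain phospho-p65 throughout, even if the peaks overlap. If the volunteer also has many unshifted T cells, check the reagent, temperature and fixation. If only the patient does, repeat with a new, identically handled pair of samples. A reproducible difference supports further investigation, although it does not prove that the variant is responsible.

The monocyte finding is expected, since healthy monocytes also lack a robust PMA response here. Assess them with 100 ng/mL ultrapure LPS for 30 minutes.

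Evidence for these normal patterns is limited, so establish local reference ranges before interpreting them clinically.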